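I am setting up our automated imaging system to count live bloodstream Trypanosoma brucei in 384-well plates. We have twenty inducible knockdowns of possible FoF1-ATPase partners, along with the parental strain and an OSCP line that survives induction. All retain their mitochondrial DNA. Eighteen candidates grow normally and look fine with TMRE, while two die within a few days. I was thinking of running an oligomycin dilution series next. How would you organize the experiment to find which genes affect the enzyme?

Build the screen around carboxyatractyloside, which blocks the ADP/ATP carrier supplying the ATPase. The enzyme has enough spare capacity to hide major losses from growth and TMRE measurements, and oligomycin sensitivity may rise only about twofold in a strong knockdown. Carboxyatractyloside sensitivity can rise tenfold to nearly a hundredfold, leaving room to detect milder defects. The mechanism is unsettled and the evidence covers very few structural subunits, so begin with your own check.

1. Pilot both drugs on OSCP and parental cells, with and without inducer. Choose by the shift relative to replicate scatter, however weak the drug's absolute potency.

2. Check solubility and cost. Intact cells can require millimolar carboxyatractyloside, even though 1 µM works after permeabilization.

3. Induce for about four days so that existing complexes are depleted, adjusting the timing with growth curves and immunoblots.

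4. Plate induced and uninduced cells together, each with its own drug-free wells. Use nine or ten threefold-spaced doses, with the highest set by the pilot, so that both curves can be fitted.

5. Normalize live counts to the matching drug-free wells and calculate EC50(uninduced)/EC50(induced). If uninduced cells never reach half inhibition, report the top dose divided by the induced EC50 as a lower bound.

6. Set your hit threshold from the variation in parental log ratios. Do not treat a larger shift as proof of greater complex loss.

7. Examine hits on blue native immunoblots for loss of FoF1 monomers and dimers, and for the free F1 that accumulates with Fo defects. Blot for the carrier too, since impaired ATP supply can also produce a hit. Then measure ATP-driven polarization with safranin O in permeabilized cells.

Take your two dying lines straight to those direct assays, early after induction. The screen needs growing cells, and near-complete ATPase loss collapses the potential within about two days.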